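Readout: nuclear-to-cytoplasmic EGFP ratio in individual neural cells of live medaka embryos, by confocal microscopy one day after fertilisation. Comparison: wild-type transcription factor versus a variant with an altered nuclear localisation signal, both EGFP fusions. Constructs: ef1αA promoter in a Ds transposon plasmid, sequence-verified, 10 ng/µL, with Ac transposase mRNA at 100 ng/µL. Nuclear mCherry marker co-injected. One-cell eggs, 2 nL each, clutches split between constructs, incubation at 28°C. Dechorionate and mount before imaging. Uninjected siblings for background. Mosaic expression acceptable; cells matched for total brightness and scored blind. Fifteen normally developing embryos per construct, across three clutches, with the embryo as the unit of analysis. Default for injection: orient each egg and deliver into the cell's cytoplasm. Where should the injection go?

The readout is the partitioning of EGFP within individual neural cells, so the injection must get plasmid, transposase mRNA and marker into the cells that form the embryo. The tempting shortcut is the yolk, which works in zebrafish because cytoplasmic streaming carries material into the blastomeres. Medaka yolk is a separate, membrane-bounded compartment that does not deliver material in this way, so yolk injection would risk little or no expression. Orienting each egg is worth the effort.

Cytoplasmic delivery has its own possible costs. Each egg receives 20 pg of plasmid and 200 pg of mRNA, which are plausible working doses, although 2 nL is a generous volume. Injury would cost embryos, but split clutches share that burden between constructs, and only normally developing embryos are scored.

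Timing could matter if there were nothing to image. After one day at 28°C, however, medaka should be around the late neurula stage, with recognisable neural tissue, and the ef1αA promoter should have been active for hours. Expression does not have to await integration, since unintegrated plasmid is also transcribed.

The remaining question is whether something other than the altered signal could shift the ratio. Mosaic copy number could saturate nuclear import in bright cells, but matching total brightness makes that comparison fair. Nuclear mCherry defines the nucleus even if the variant is excluded from it, and shows which cells lack an intact nucleus during mitosis. Uninjected siblings account for autofluorescence, which matters most in a dim cytoplasm. Blind scoring and analysis by embryo across three clutches guard against selection and inflated sample size.

I find no reason to alter the design. Inject into the cytoplasm of the cell at the one-cell stage, as planned.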